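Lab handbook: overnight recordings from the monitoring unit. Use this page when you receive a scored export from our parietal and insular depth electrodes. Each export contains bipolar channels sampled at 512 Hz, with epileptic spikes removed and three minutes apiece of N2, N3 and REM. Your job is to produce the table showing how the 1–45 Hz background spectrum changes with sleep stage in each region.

Depth contacts sum local currents whose power typically stays fairly level at low frequencies, then falls beyond a knee. Sleep stage mainly moves that knee.

1. Declare knee frequency the primary measure, because it drops strongly in N3. Expect similar knee-model exponents in all three stages, whichever stage has the steepest broadband or 30–45 Hz line.
2. Plot Welch spectra from 15-second windows on log-log axes to confirm the bend.
3. Fit log10 P(f) = b − log10(k + f^χ), allowing eight peaks at most, 1–12 Hz wide. A line alone would mistake a lower knee for a steeper decay.
4. Repeat with k = 0 and compare BIC, since spurious peaks flatter R². The knee model should win by a few points.
5. Tabulate the knee, k^(1/χ), with both exponents. Mark knees outside 1–45 Hz, because they are extrapolations.
6. Test χ against a preset equivalence margin, as the evidence for its stability is still preliminary.
7. Measure the slope from 1 Hz to the knee, because this supposedly flat stretch can also change with stage.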